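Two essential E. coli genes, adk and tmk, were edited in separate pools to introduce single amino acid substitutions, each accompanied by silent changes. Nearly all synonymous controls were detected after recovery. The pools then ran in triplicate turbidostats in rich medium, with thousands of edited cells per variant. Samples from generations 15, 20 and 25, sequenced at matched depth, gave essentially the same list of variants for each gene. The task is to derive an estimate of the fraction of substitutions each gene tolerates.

Most people would first divide the number of substitutions detected by the number designed. To see whether that is right, consider how a variant comes to be detected.

Let N be the number designed, and assume that essentially all were made and sequencing is deep enough. Let T be the number that support continued growth. Let L(g) be the number of defective variants still detectable after g generations. The observed fraction is then

F(g) = T/N + L(g)/N.

The first term is the quantity we want. The second matters shortly after editing and recovery, when defective cells can linger, probably on spare enzyme capacity. It shrinks at a different rate for each gene, so early counts can misorder genes. In that situation, libraries need further passaging, initially about 15 generations, until losses level off in all of them.

Subtracting the fractions at two times gives

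F(15) − F(25) = [L(15) − L(25)]/N.

Cells that have stopped dividing are diluted about a thousandfold over ten generations, so a lingering population would reveal itself through a shrinking list. Here both lists are unchanged from generation 15 to 25. The second term is therefore negligible, and the ordinary ratio is right without more growth.

The calculation proceeds as usual.

1. Use generation 15 for both genes, since it is a shared point on the plateau.
2. Count reads carrying both the substitution and its silent changes, to suppress sequencing errors.
3. Call a substitution present at about ten reads or more, using the same threshold throughout.
4. Divide the number present by N for each gene, and compare the replicates.
5. Report synonymous coverage alongside the fractions, because an edit that was never made is also absent.
6. Check that catalytic substitutions are depleted, and reconstruct any unexpected survivor before calling it functional.

The resulting fractions describe tolerance in this strain and medium.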